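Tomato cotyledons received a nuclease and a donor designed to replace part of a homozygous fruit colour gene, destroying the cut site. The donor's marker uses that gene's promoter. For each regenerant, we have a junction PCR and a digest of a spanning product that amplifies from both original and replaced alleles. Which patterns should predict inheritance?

Equating half digestion plus a correct junction with heterozygosity overcounts replacements. Weak or late cutting leaves many sites intact and alters patches that may miss the germline. Meanwhile, donor copies can recombine through their promoter and integrate elsewhere, supplying the junction. Strong, early cutting should instead destroy both sites, sometimes replacing one. End joining on one side can lengthen that replacement's junction. It follows that fully resistant plants with any junction, even an oversized one, go first. Evidence is thin, and end joining alone also gives resistance, so confirm inheritance in selfed offspring.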